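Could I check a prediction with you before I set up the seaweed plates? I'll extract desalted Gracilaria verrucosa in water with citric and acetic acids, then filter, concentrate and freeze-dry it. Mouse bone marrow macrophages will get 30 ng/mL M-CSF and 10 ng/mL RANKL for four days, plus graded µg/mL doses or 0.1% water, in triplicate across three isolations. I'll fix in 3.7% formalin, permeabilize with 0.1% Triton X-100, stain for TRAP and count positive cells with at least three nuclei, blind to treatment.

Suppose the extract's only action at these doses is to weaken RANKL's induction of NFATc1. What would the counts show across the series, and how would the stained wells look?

NFATc1 drives both TRAP expression and the genes needed for fusion, including DC-STAMP. Weakening its induction should therefore reduce staining and multinucleation together, while M-CSF continues to support survival and proliferation.

One risk is that the count saturates. In a heavily fused well, one giant cell scores the same as a cell with three nuclei, so partial inhibition can raise the count by leaving several small cells in its place. That requires controls dominated by merged sheets. Fusion usually starts around day three, and 10 ng/mL RANKL is modest beside the 50 to 100 ng/mL often used for maximal differentiation. Day-four controls should therefore still be on the rising part of the response, with roughly tens to a few hundred separate osteoclasts per well in a 96-well plate.

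Acid carryover is another possibility, since freeze-drying removes most acetic acid but leaves citric acid. Even if a 100 µg/mL dose were entirely citric acid, it would supply only about 0.5 mM, or 1.5 mM acid equivalents, against roughly 25 mM bicarbonate and 1.8 mM calcium. Typical doses would contribute much less, making substantial acidification or calcium depletion unlikely. The extract is also removed before staining, so it should not interfere with the TRAP reaction.

The counts should fall with increasing dose, from near control values at ineffective doses towards few or none if NFATc1 is suppressed strongly enough. The midpoint cannot be predicted without knowing the potency. Water controls should contain large, spread, red-purple multinucleated cells among mononuclear ones. Intermediate doses should give fewer, smaller osteoclasts with fewer nuclei, alongside TRAP-positive cells with one or two nuclei that go uncounted. At the highest effective doses, wells should remain well populated with attached, mostly mononuclear cells that stain faintly or not at all.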